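When does a lack of response mean that the stimulus was too gentle?

Embryonic neurons can be grown on stripes of a guidance protein. A coating that repels one population leaves another evenly scattered, as if indifferent. On fivefold stronger stripes the second population gathers, probably because signalling is now sufficient to halt its migration.

In auditory brain slices, a modest current to the input fibres often sets off network bursts, probably through a few excitable cells. Most directly driven neurons need more current to fire, so a setting chosen to stay below bursting misses them.

In both cases, the most easily provoked response sets the stimulus, and the others vanish from the results.

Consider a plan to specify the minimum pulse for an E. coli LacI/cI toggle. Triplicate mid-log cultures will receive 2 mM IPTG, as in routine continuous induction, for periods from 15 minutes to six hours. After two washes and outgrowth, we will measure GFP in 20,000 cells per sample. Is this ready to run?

The plan takes its stimulus from the least demanding task and uses it to judge much harder ones. Any task with a higher threshold will then return background. Continuous induction resembles the readily repelled neurons or the easily triggered burst, while brief pulses resemble the overlooked cells. The measured minimum could therefore be severalfold longer than the circuit allows, with all three replicates in agreement.

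The plan needs a second axis, because the shortest remembered pulse varies with inducer concentration. A toggle needing hours at 2 mM can switch a substantial fraction of cells in 30 minutes at 10 mM, probably through faster repressor inactivation. Those figures come from one host, so measure your own. Combine 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, retaining the six-hour reference. Check that growth is unharmed, extend the grid until extra IPTG stops helping, and state duration, concentration and switched fraction together.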